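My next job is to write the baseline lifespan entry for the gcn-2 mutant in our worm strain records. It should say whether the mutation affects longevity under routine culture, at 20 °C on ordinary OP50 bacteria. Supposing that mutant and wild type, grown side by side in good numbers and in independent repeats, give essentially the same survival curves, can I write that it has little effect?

Matching curves for gcn-2 make me pause, since I know a setting where they mislead. On rrt-1 RNAi induced with 1 mM IPTG, these mutants and wild type die early together, although at 0.25 mM the mutants are about a tenth shorter-lived. If I were judging tolerance of that knockdown, I would use the lower dose.

Here, though, the worms eat plain OP50. No essential gene is being silenced, and there is no induction to turn down. The entry concerns unstressed animals, and those are exactly the animals being compared. A gene can protect against a stress while making little difference to life without it.

I'll therefore do the normal analysis. I'll check that censoring is handled alike for both strains, plot each repeat, and estimate the lifespan difference with its confidence interval. Given closely matching curves and a narrow interval around zero, I'll write that the gcn-2 mutation has little effect on lifespan on OP50 at 20 °C.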